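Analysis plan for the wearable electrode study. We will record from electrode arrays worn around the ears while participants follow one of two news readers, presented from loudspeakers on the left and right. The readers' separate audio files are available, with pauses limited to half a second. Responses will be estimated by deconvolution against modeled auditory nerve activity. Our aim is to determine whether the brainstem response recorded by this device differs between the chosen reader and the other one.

Before deconvolution, we will zero the filtered EEG during every silence exceeding 490 ms in either reader's file, preserving timing and using one masked recording for both responses. Such pauses evoke attention-dependent cortical activity, which deconvolution spreads across zero lag, where it can imitate a brainstem effect. Its size at these electrodes is uncertain, so we will inspect negative lags with and without masking and compare peaks only when baselines agree. Every bulletin will be both attended and ignored, in counterbalanced order, because balancing readers leaves differences between bulletins uncontrolled.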